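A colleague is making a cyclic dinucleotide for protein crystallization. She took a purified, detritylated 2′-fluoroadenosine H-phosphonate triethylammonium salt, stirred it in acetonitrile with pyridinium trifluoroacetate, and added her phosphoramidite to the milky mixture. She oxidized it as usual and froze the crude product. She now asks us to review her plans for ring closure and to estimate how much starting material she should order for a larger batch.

Both answers depend on whether she made the linear dimer, and the milky mixture puts that in doubt. Much of her salt may never have dissolved. She should check the crude by LC-MS before cyclizing it or basing an order on it. If coupling was poor, increasing the activator or switching to ethylthiotetrazole is unlikely to help while solid remains.

For the next batch, she should restore the acid and pyridine step that seemed redundant without a trityl group, after confirming that her protecting groups tolerate it. Per mmol of salt, she needs 12 mL of dichloromethane, 10 mmol of water and 12 mL of 6% dichloroacetic acid in dichloromethane. Ten minutes later, she adds 18 mmol of pyridine, concentrates, and co-evaporates three times from dry acetonitrile, without washing or chromatography.

Once the residue dissolves in dry acetonitrile at about 0.4 M, she adds 1.3 equivalents of amidite, diluting to 0.1 M, and stirs for 10 minutes. No activator is added, since residual pyridinium dichloroacetate probably fills that role. The size of the benefit is unknown, so she should carry a small batch through before ordering.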